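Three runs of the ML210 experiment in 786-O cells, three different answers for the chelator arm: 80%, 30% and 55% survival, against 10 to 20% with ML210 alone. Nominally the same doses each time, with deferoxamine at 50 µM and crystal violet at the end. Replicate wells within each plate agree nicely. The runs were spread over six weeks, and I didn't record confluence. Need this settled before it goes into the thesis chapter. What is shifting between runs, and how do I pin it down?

Cell density at treatment is my first suspect. Crowded cells resist ferroptosis, which can greatly change a partial rescue while ML210 alone still kills nearly everything. Next is the deferoxamine stock, which deteriorates in solution, followed by pretreatment time, since it enters cells slowly. A change of serum lot or passage number could also contribute. Tight replicates fit any of these, so check your notes, and compare raw vehicle crystal violet readings as a rough record of density.

To separate them, seed one experiment at half, usual and double density. At each, test ML210 alone, with old or fresh deferoxamine, and with 1 µM ferrostatin-1. Include vehicle and deferoxamine-only wells, and fix pretreatment at four hours. Rescue that tracks seeding implicates density, while better rescue with fresh deferoxamine implicates the stock. Ferrostatin should protect throughout. If neither matters, compare an early-passage thaw and another serum lot.

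Then do three independent runs with counted cells, fixed timing, one serum lot and single-use drug aliquots, photographing the wells at dosing. Normalize the rescue to deferoxamine alone, because chelation slows growth and crystal violet reads that as cell loss. If it still wanders, run full ML210 curves and report the EC50 shift.

All three existing runs point towards protection, so it is the size of the effect that needs settling.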